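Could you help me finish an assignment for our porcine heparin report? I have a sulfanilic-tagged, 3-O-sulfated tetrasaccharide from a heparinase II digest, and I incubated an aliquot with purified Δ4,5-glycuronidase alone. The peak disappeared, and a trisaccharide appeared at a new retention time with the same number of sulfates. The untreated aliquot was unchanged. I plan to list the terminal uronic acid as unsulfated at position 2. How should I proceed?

Go ahead and list it as a free 2-OH. Glycuronidase misleads with these tetrasaccharides when a peak survives, because many resist without carrying a terminal 2-O-sulfate. A surviving peak would need Δ4,5 2-O-sulfatase and an ultraviolet cross-check. Yours was cleaved, which a 2-O-sulfate would have prevented, and the product kept every sulfate, so the usual reading holds. Put the treated and untreated traces in the report, give the parent and product masses, and cite cleavage as the basis for assigning that one position.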